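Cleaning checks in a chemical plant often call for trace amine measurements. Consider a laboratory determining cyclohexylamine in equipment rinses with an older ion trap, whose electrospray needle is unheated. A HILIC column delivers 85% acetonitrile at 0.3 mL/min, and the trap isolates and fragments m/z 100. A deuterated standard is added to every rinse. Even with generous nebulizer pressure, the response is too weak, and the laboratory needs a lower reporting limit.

Look 41 units above the protonated molecule before choosing which ion to isolate. In this example, acquire full scans through the column at the working flow and compare m/z 100 with 141, the acetonitrile adduct. Isolating 100 ejects the heavier ion, so the resulting spectra cannot reveal how much analyte was discarded.

An unheated spray rich in acetonitrile can carry an amine almost wholly in adduct form, probably in part because desolvation is incomplete. Increasing nebulization or pump speed can deepen that imbalance. An operator may thus generate more analyte ions overall while losing the one being measured. Record both intensities as each setting changes, then try strong drying, bearing in mind that the adduct may survive it.

Where 141 stays dominant, isolate it and seek a fragment of the amine itself. Mere loss of acetonitrile is less selective, and a trap may need a further fragmentation stage to get beyond it. Hold the source conditions constant and divide peak areas by those of the deuterated adduct.

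This behavior is only narrowly documented, and source geometry matters. Validate with rinses spiked at the reporting limit, and adopt whichever precursor performs better.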